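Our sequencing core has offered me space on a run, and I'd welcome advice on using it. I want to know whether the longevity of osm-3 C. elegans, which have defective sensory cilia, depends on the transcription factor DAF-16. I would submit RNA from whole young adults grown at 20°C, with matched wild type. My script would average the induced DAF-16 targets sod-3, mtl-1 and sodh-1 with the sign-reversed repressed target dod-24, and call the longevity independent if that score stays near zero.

Let a lifespan experiment make that call. In another cilia mutant, daf-10(m79), sod-3 and mtl-1 mRNAs fail to rise in whole young adults at 20°C, while most of the life extension needs DAF-16. Should osm-3 share that pattern, those genes would pull your score toward zero and could hide a real requirement. A high score would not settle matters either, since the fall of dod-24 in daf-10 requires the nuclear receptor DAF-12.

1. Combine osm-3 with the null allele daf-16(mu86).

2. Measure survival in wild type, both single mutants and the double. Compare the lifespan ratio of osm-3 to wild type with that of the double to the null. An extension that shrinks or vanishes shows that DAF-16 is needed, though it does not show increased activity.

3. If you also want markers, sequence at least three biological replicates of all four strains. Score induced and repressed genes separately, and keep only those whose change weakens without daf-16, as judged by the interaction between the two mutations.

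Freeze your samples for a later run and build the double first.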